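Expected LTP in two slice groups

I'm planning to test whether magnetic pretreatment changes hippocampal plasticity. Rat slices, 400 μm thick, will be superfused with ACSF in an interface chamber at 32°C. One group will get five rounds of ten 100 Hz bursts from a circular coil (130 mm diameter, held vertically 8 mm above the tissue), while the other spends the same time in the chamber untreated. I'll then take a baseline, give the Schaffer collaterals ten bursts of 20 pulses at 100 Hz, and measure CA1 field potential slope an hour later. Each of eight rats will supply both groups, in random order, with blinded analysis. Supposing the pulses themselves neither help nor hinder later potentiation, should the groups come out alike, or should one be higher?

With the pulses assumed to have no effect, I am looking for anything else that only the treated slices experience. The obvious candidate is the coil itself, since an interface slice depends on the warm, humid, oxygenated gas above it. To change LTP an hour later, positioning the coil would have to cause appreciable drying, cooling or mechanical damage. But a vertical coil presents only its rim to the chamber, and at 8 mm it touches neither tissue nor fluid. Provided the chamber is covered in the same way for both groups, I would expect very little disturbance.

I also wonder about heat, because coils warm during rapid firing. A sustained rise of a couple of degrees in the tissue could matter. Here, though, the exposure is a limited set of bursts, heat must cross an air gap from a narrow edge, and the slice sits on flowing, temperature-controlled ACSF. Any warming should be small and fade quickly. The baseline is also taken afterwards, so a modest shift in response size would largely be normalised out. Time in the chamber is matched, and each rat supplies both groups in random order, leaving no evident reason for one group to be healthier.

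I expect the groups to come out alike, both showing clear LTP, with similar slopes as a percentage of their own baselines at one hour. Neither should be systematically higher, and a reproducible difference would most reasonably point to an effect of the magnetic stimulation.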